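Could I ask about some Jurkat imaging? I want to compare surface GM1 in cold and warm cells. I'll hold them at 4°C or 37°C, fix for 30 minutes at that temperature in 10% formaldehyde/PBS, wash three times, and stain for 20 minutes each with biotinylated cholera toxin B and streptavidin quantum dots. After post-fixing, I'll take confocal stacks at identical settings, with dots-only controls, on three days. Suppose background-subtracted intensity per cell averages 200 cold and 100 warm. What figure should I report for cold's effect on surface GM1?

I wouldn't report a figure for surface GM1 yet. You can say that staining was twice as bright in cells held and fixed cold.

My first thought is whether fixation changes toxin binding. If both groups were fixed alike, much of that would cancel, but yours aren't. Formaldehyde crosslinks considerably faster at 37°C, and 10% is a strong dose, so after 30 minutes the two surfaces will be in different states. GM1 itself is barely fixed, but crosslinked proteins around it could restrict access for the toxin and bulky quantum dots. Warm fixation can also cause blebbing and membrane loss. Could that amount to twofold? It plausibly could, although cold might also really keep more GM1 at the surface by slowing endocytosis. Dots-only controls and repeat days can't separate these explanations.

I'd hold cells at each temperature, chill both quickly, and fix them identically on ice. Also split one batch between cold and warm fixation to see what that step contributes. Report the ratio you get with matched fixation.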